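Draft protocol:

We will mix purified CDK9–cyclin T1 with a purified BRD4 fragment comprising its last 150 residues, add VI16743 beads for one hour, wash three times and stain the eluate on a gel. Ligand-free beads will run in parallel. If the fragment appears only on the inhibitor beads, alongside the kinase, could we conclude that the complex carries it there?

Comments:

Crediting capture to a partner is risky when the passenger has its own cavity for the ligand. In lysates, VI16743 and other diverse kinase ligands enrich BRD2, BRD3 and BRD4, probably through their bromodomains, so these count as putative direct binders even beside CDK9.

That route needs a bromodomain. Both of BRD4's lie in its N-terminal half, and your mixture contains neither. The fragment does retain the motif that recruits CDK9–cyclin T, so the ordinary reading is appropriate.

1. Run the pulldown as drafted.
2. Compare the fragment and kinase bands with the ligand-free lane.
3. Report joint recovery as support for capture through the complex.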